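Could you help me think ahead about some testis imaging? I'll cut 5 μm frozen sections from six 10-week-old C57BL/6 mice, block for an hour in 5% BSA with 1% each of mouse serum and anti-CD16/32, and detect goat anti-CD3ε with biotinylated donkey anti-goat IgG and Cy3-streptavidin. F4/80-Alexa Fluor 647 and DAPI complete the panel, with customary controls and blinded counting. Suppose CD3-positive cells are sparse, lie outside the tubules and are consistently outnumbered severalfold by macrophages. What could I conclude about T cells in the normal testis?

Your two channels use different detection systems, so their backgrounds won't necessarily cancel. Macrophage Fc receptors could capture antibody, and streptavidin could bind endogenous biotin in Leydig cells, both giving false interstitial CD3 signal. However, you block Fc receptors, and either artefact should label many cells, since Leydig cells outnumber macrophages. Sparse cells fit that poorly. Your no-primary and goat IgG controls would expose such binding, and small, F4/80-negative cells with a CD3 rim would be convincing.

Counting errors don't quite cancel either, because large, branched macrophages appear in more 5 μm sections than small lymphocytes do. Counting every F4/80 fragment could inflate the ratio considerably. If you require a DAPI-positive nucleus, the remaining bias is roughly tens of percent, too little to create a severalfold difference.

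You could reasonably conclude that normal young adult C57BL/6 testes contain a small T-cell population, located outside the seminiferous tubules and severalfold less abundant than macrophages. That fits established testicular biology. Report the ratio as nucleated cell profiles, excluding cells obviously inside vessels. The staining would not establish subset, function or long-term residence, or show that T cells never enter tubules.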